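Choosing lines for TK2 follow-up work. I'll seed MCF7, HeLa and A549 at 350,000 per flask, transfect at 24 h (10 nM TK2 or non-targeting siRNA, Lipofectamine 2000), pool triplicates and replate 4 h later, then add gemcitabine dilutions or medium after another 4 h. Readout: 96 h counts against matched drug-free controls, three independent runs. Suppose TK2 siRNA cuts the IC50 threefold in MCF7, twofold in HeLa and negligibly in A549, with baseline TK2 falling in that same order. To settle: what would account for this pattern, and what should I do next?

Gemcitabine needs phosphorylation by deoxycytidine kinase (dCK), and its triphosphate competes with dCTP for incorporation into DNA. Mitochondrial TK2 phosphorylates deoxycytidine as well as thymidine but activates gemcitabine poorly. It can therefore feed the dCTP pool, which both inhibits dCK and competes with the drug. Knockdown should help most where TK2 contributes most, and do little where there is little to remove.

Could unequal siRNA uptake give the same order? Delivery would have to be best in MCF7, weaker in HeLa and close to failing in A549. All three take up siRNA readily with Lipofectamine 2000, HeLa and A549 generally at least as well as MCF7, and 10 nM is normally ample for an effective duplex. Ordinary uptake differences are therefore unlikely to erase a threefold effect or produce this ranking.

The likeliest account is that sensitization follows each line's reliance on TK2, with MCF7 losing the most protection, HeLa less and A549 almost none. Matched drug-free controls already allow for growth changes from the siRNA alone, although three lines make this a working explanation rather than a general rule.

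I'll take MCF7 forward as the main model, with HeLa as the second responder and A549 as the low-TK2 comparator. Next I'll measure TK2, dCTP, dCK activity and gemcitabine triphosphate after knockdown, and restore siRNA-resistant TK2 in MCF7. The prediction is less dCTP and more activated drug in the responders, with restored TK2 returning the IC50 towards control.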